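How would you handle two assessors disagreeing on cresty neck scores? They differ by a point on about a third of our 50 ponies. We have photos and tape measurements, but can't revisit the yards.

I'd have both assessors independently rescore the photos, blinded and in random order, after agreeing on reference images for each grade. Include all 50 ponies if possible, and let a third person settle remaining differences. A one-point disagreement is common on this scale.

First check whether one assessor consistently scores higher, and report weighted kappa for the original scores. Photos can't replace palpation, so if they're poor, use the mean of the two field scores instead.

Use the tape measurements as a separate check, ideally as neck circumference relative to height. Then run your analysis with each assessor's original scores, watching ponies that straddle 2 and 3, the usual cutoff for a cresty neck. If the conclusions hold either way, the disagreement matters little.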